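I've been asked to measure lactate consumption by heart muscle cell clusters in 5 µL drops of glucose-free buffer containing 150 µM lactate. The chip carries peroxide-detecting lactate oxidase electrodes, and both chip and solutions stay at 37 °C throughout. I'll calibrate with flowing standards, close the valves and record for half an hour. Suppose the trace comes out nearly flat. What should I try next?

Most people would blame warming for masking a decline, but everything is already at one temperature. What bothers me is that I detect something the sensor manufactures, and closing the valves removes its main way out. Whenever a product outlasts the reaction that made it, its level reflects the past as well as the present.

Here, peroxide from lactate oxidised earlier could sustain the current after much of the lactate has gone. I would overestimate what remains and decide that these cells hardly use it. Glucose oxidase electrodes can fail this way in small, still drops, though some setups barely suffer. For my lactate chip it is only a suspicion.

So my next run will have an enzyme-free, hydrogel-coated electrode in every drop, plus drops without cells, at the planned volume, concentration and duration. If that electrode stays quiet relative to the lactate signal, and the cell-free drops read correctly once evaporation is allowed for, I can keep the calibration slope.

If the peroxide signal is substantial, I'll model lactate and peroxide separately. That means measuring clearance by stopping flow on peroxide alone, recording the clusters for hours, and fitting two exponentials to the evaporation-corrected current. The rate that doesn't match clearance should belong to lactate, and I'll subtract the enzyme's share to get the cells'. Since I'm borrowing a lightly tested glucose model, I'll confirm it by assaying lactate in harvested drops.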